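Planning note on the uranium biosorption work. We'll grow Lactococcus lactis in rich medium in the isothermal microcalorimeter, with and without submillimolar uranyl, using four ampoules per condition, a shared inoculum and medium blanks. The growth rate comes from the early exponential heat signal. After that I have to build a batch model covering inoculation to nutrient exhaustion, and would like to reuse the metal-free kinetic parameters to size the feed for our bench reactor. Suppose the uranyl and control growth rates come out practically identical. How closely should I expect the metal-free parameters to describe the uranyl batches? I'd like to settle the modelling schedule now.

Matching early rates would show that uranyl barely affects growth while cells are sparse, nutrients are plentiful and the medium is near its starting pH. Your model also needs the yield and the shape of the slowdown, and the early slope constrains neither. The shared inoculum and four ampoules make a chance match less worrying, and the blanks should cover abiotic heat from the fresh medium.

Could uranyl simply be removing nutrients? It binds phosphate strongly, but a submillimolar dose should take only a small share in a phosphate-rich broth. The more important point is that the medium does more than feed the cells. Its phosphate and organic ligands bind uranium and can keep it relatively unavailable at the start. Lactococcus then changes that chemistry by producing lactic acid, lowering the pH and adding another ligand, while the growing biomass supplies binding surfaces. The same nominal dose can thus become a different exposure late in the batch, just when the cells are also paying to resist acid.

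Even without that shift, a metal can impair uptake or raise maintenance costs with little effect on the maximum rate. With saturating substrate, growth is almost insensitive to the half-saturation constant, and a constant change in heat per cell leaves the exponential slope unchanged. Either could be invisible in your comparison and still alter the feed requirement.

I'd therefore expect the maximum growth rate to transfer, but the peak and decline may well differ, along with apparent substrate affinity and yield. I'm fairly confident that the early match can't justify reusing the full set, though unsure how large the differences will be.

Schedule a separate uranyl fit before sizing the feed. Record the same ampoules until the heat returns to baseline and fit the whole curves, then measure final biomass, residual sugar and pH to distinguish exhaustion from acid arrest. Share only the parameters that agree.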